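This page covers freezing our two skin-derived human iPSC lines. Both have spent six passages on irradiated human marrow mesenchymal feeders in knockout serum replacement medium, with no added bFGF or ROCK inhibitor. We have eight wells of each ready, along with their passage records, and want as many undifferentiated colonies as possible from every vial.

1. Dissociate to single cells with Accutase at 37°C. On these feeders, expect more colonies after thawing than from the customary collagenase clumps, probably because each well supplies many more potential colony founders.
2. Dilute, strain out aggregates, and spin at 200 × g for five minutes. Freeze one well per vial in DMSO medium so yields are comparable.
3. Thaw onto fresh mesenchymal feeders without bFGF, because adding it suppresses single-cell recovery here.
4. Before freezing everything, compare day-12 colonies from matched single-cell and clump vials, since the evidence is limited.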